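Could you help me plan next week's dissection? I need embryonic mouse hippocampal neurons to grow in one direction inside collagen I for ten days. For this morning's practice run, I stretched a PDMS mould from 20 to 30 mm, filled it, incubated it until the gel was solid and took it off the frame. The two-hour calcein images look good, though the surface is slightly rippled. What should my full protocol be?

Release the mould while the collagen is still partly liquid, about five minutes after loading at room temperature. Letting it recoil around solid gel, as you did today, can leave few neurons alive three days later. Being round does not protect them, and calcein at two hours misses the loss. Your ripples suggest that a finished network buckled, whereas short fibrils in fluid apparently turn into line. Even your 50% stretch is compatible with survival when released early, so recast as follows.

1. Make a well about 0.35 mm deep in 1 mm PDMS. Coat it for two hours with 2 mg/ml dopamine in 10 mM Tris, pH 8.5, so the collagen sticks, then rinse and dry it.
2. Before dissection day, image labelled collagen to find the earliest release that aligns well once short fibrils appear. Three minutes is usually too soon. Temperature, pH, concentration and batch all shift the timing.
3. Stretch your 20 mm mould to 26–28 mm, at right angles to the growth you want. Further stretch adds little alignment.
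4. Load ice-cold, neutralized 2.5 mg/ml collagen with 2–4 million cells/ml. Fill an unstretched mould too.
5. Release after your calibrated hold. Only then incubate for 30 minutes at 37 °C and add medium.
6. On day 3 or later, compare both sets by live/dead staining and a metabolic assay.
7. At several depths, measure fibril and neurite angles θ from the intended direction and average cos(2θ). Zero means no net alignment, and one means perfect alignment.

The delayed death is known only qualitatively, for embryonic hippocampal neurons at 50% stretch, and the latest safe release time is unknown. A 15-minute hold may still align fibrils, but check day 3 survival before trusting it.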